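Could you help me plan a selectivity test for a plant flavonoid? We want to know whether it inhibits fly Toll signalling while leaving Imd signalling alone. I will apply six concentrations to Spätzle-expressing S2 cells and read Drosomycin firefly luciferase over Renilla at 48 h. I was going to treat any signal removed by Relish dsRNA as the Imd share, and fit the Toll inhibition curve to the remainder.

Leave out that subtraction, because it could remove part of the Spätzle response you want to measure. S2 cells of at least one stock lose Spätzle-induced Drosomycin activity when Relish is silenced, but lose none when Imd is silenced. The missing portion there is no measure of upstream Imd signalling.

First, characterise your cells in vehicle, as other groups' experience with Relish is mixed. Test GFP, Imd, MyD88 and Relish dsRNAs in triplicate, plus and minus Spätzle. Imd is the negative control and should match GFP, while MyD88 should block induction.

Second, challenge Attacin A reporter cells, without Spätzle, with heat-killed E. coli for 4 h. Imd and Relish dsRNAs should each suppress that response. Once all these controls work, Relish is a valid negative control only if its normalised Drosomycin signal with Spätzle also matches GFP.

Finally, titrate the flavonoid in both assays, matching exposure times and watching viability. Fit the whole Spätzle-induced response, and judge selectivity by comparing that curve with the Attacin A curve.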